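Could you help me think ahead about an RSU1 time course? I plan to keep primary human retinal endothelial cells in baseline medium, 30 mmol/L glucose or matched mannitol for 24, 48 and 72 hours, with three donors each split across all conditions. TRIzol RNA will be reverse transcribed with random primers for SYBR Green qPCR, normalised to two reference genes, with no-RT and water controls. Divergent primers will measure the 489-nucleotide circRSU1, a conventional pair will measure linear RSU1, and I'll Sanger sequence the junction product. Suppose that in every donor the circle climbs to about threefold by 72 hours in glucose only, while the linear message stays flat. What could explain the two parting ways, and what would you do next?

A circle and its linear message share a precursor but have different routes of formation and decay, so their levels need not move together. Glucose could favour back-splicing through RNA-binding proteins or pairing of the flanking introns. If the circle is a minor product, tripling it would barely deplete the message. Alternatively, circles resist exonucleases and can accumulate when their decay or dilution by cell division slows. Higher transcription offset by faster mRNA turnover is also possible. The flat mannitol arm argues against osmolarity.

One concern is that a genomic duplication or rearrangement could place RSU1 exons in the same scrambled order, which Sanger sequencing would not distinguish from a back-splice. To explain this result, however, it would have to occur in all three donors and become threefold more abundant or more expressed within 72 hours, only in glucose. That is very unlikely in split primary cultures, and clean no-RT controls would also exclude direct amplification of DNA.

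Primer placement matters a little more. A conventional pair lying within the circularised exons counts both forms, so an abundant circle could mask a fall in linear RNA. This would not create the circle's rise, and placing a primer in an exon outside the circle settles it.

The likeliest reading is a real, glucose-dependent increase in circRSU1, through increased back-splicing or slower loss. The next step is to confirm circularity with RNase R against a mock digest, expecting the circle to survive while linear RSU1 falls. A 4-thiouridine pulse-chase, alongside pre-mRNA measurements and cell counts, would then separate production from decay and dilution. More newly made junction RNA with unchanged transcription would indicate favoured back-splicing, whereas unchanged synthesis would point to persistence. Junction-directed siRNA that spares linear RSU1 could then test whether the circle affects permeability or inflammatory responses.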